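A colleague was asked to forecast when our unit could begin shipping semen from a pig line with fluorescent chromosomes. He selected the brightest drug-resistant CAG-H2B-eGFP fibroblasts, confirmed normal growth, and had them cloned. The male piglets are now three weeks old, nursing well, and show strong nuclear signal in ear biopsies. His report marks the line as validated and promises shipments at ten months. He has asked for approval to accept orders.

Do not accept orders yet. These piglets are too young to validate the line, because strong CAG-H2B-eGFP expression can be followed by severe neurodegeneration at three to five months. Arrange veterinary gait checks and humane endpoints now, with brain, spinal cord and muscle examination if lameness, tremor or ataxia appears.

Since excess fusion protein is the suspected, unproven cause, start a replacement that is about half as bright. Use Cas9 to insert an encephalomyocarditis virus internal ribosome entry site and porcine H2B-eGFP into the ACTB 3′ untranslated region, preserving actin's coding sequence, stop codon and polyadenylation signal. The circular donor needs arms of about 1 kb and no promoter, extra polyadenylation signal, drug marker or intact guide target.

Sort fetal fibroblasts around day four, grow single-cell colonies, and verify both junctions and a wild-type allele with external primers. Clone uniform heterozygotes regardless of peak brightness, and confirm labeling in frozen tissue. Release semen only after founders and offspring walk normally well past five months, and tell customers to inseminate wild-type sows.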